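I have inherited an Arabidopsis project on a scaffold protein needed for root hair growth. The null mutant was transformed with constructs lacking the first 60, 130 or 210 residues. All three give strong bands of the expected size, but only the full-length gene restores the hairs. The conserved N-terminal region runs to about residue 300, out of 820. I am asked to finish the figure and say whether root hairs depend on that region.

Before writing a legend, I should look at what these constructs still contain. Even the longest deletion leaves about 90 residues of the region. Such a piece could misfold, send the scaffold to the wrong place or inhibit the rest of it, all without changing the blot. My three failures might be one artifact repeated, and cutting further could bring growth back.

First I will compare the alignment with a structure prediction and mark each cut against the likely boundary.

Then comes the experiment that matters most, which is removing the entire region. As the boundary is uncertain, I will try starts near 295, 305 and 320, staying clear of the next predicted domain. I will also truncate from the C terminus so that the N-terminal portion is tested alone.

I will measure hair length beside the null and the full-length rescue, with enough roots to distinguish weak rescue from none. Percent activity is 100 × (construct − null) / (full length − null). I will plot that against deletion endpoint and look for an upturn. Mislocalized constructs get measured too, since they may still work.

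Any recovery needs confirming in independent transformants. I will also express the inactive versions in wild-type plants. Shorter hairs would suggest dominant interference, although normal hairs would not exclude a remnant disabling its own molecule.

If the complete deletion rescues, I will call the region dispensable under our growth conditions and state any shortfall. If every complete deletion fails at normal abundance, a requirement is better supported, especially if the remainder still binds a partner. I would then try short alanine substitutions at conserved sites in the intact protein.

How often recovery happens is not known, so I have to test it. For now, the legend will say that these truncations abolish rescue and that the requirement is unresolved.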